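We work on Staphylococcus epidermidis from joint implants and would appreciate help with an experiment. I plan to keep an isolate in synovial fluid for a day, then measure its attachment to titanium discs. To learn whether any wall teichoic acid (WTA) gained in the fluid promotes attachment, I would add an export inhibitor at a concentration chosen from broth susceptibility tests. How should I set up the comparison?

An inhibitor can target the right pathway and still leave the polymer elevated under host-like conditions. This happens in S. aureus USA300 held in human serum for 16 hours, where 128 µg/ml targocil leaves D-alanylated WTA above the broth level. Tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml prevents the rise there. For your species, fluid and compound, an incomplete block is a risk to check. Your inhibitor remains a sensible candidate, but a broth susceptibility result does not tell you how much WTA the cells will carry in synovial fluid.

1. Save cells from the starting exponential broth culture. Set up fluid with solvent, fluid with your inhibitor, and fluid with tarocin A1. Try 64 µg/ml for the latter, treating it as another candidate that must pass in your system.

2. Keep the drugs present for the whole incubation, and take viable counts at the beginning and end.

3. Extract WTA from equal cell numbers of all four samples. Run a 20% native polyacrylamide gel, stain with 1 mg/ml alcian blue, and assay D-alanine enzymatically in the same extracts.

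4. Compare untreated fluid with broth. If WTA has not risen, there is nothing to block. Otherwise, calculate the fraction remaining as (inhibitor − broth)/(fluid − broth). A value near zero shows a working block, provided viable counts have not dropped.

5. If WTA is high with your drug but not with tarocin A1, yours is insufficient at that dose. If both leave it high, neither is validated, so put another candidate, such as tunicamycin, through the same check.

Unchanged attachment after a successful block counts against the added WTA, while the starting polymer may still contribute. Run the disc experiment with whichever inhibitor holds WTA at its starting level.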